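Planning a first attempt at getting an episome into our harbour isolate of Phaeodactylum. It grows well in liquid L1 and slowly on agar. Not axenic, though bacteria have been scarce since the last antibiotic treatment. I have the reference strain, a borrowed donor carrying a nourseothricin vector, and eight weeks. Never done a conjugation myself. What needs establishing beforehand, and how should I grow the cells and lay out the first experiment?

Establish nourseothricin sensitivity first, then mate both strains side by side.

1. In weeks 1 to 3, plate mating-density cells on ½×L1 with 0, 50, 100, 200 and 400 µg/mL. Check for bacteria on marine agar, and confirm the donor has an oriT episome and a helper such as pTA-Mob.
2. Grow both strains for four days on ½×L1 agar with 5% LB, which can improve growth and mating. Your isolate may differ, so compare with plain plates beforehand. If lawns stay slow or bacteria overgrow, harvest about 50 mL of exponential liquid culture per mating, expecting lower efficiency. Adjust to 5 × 10⁸ cells/mL.
3. In week 4, mix 200 µL with 200 µL donor (OD600 0.8 to 1.0, concentrated 100-fold), in triplicate with no-donor controls. Spread on ½×L1 with 5% LB.
4. Incubate for 90 minutes in darkness at 30°C, then two days in light at 18°C.
5. Select for two to three weeks, restreak and confirm by PCR.

If only the reference works, try longer recovery.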